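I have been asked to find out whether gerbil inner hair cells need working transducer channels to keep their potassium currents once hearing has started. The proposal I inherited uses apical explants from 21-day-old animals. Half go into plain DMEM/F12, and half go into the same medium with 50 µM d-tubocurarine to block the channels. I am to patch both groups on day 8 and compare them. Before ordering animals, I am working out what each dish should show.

Survival should be adequate, as these cells remain recordable for eight days or more. My worry is the control. Calcium in plain medium, about 1.1 mM, already closes most resting transducer channels. Without their depolarising current, even untreated cells should lose fast BK by about day 5 and regain immature I_K1, around 100 pA by day 8. Both groups would lack BK, and I might wrongly decide that transduction does not matter.

I therefore need both groups at an endolymph-like 40 µM free calcium. I will add roughly 2.2 mM HEDTA and check the result. Increased resting transducer current should then preserve more BK in controls. With the blocker, I expect BK loss resembling that in plain medium, and I_K1 by day 4, growing to a highly variable few hundred picoamperes.

I will read BK at 0.7–1 ms after stepping from −84 to −25 mV, and identify I_K1 by its activation on hyperpolarising from −64 mV. Since these expectations rest on little data, I will also record acute tissue and plain-medium cultures.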